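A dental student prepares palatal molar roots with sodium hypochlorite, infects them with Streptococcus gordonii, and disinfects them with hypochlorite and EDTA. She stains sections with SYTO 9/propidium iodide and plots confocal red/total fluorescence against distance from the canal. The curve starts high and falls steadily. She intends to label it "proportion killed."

**What else could produce her curve?**
Hypochlorite, especially alongside EDTA, can leave dentin itself staining red, most strongly beside the canal. Her ratio may therefore exaggerate killing.

**What should change before inoculation?**
She should replace hypochlorite with saline throughout preparation, since rinsing cannot undo the erosion.

**How can she still test hypochlorite as a disinfectant?**
The artifact is sparsely documented, so she should look for it in identically treated and imaged uninfected roots. She should count only bacteria within tubules, turning to culture if she cannot distinguish them from stained matrix.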